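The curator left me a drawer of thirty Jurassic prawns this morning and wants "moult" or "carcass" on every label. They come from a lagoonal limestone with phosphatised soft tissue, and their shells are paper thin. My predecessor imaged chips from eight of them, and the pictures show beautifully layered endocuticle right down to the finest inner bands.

I am tempted to pencil "probable carcass" on those eight, since decapods resorb inner cuticle before shedding. But that test was borrowed from heavy-shelled lobsters, and a prawn moult can keep the same fine bands. Nobody knows how often. On the pictures alone, all eight are indeterminate.

What I need is muscle, starting with whether comparable prawns from these beds regularly have it. If they do, an empty body means something. I'll go over all thirty in ordinary light and at 365 nm, and any with muscle get "carcass".

Shell glows as well, so the apparent blanks need spectra. I'll measure several spots of roughly a square millimetre through a 410 nm long-pass filter, divide each curve by its peak, and compare it with local muscle and cuticle.

A well-exposed body showing only cuticle gets "moult". I'll be surest where the carapace is gone but sternum, legs and pleon remain joined, provided the rock indicates calm water and quick covering. The rest stay indeterminate, and every label gets my reason.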